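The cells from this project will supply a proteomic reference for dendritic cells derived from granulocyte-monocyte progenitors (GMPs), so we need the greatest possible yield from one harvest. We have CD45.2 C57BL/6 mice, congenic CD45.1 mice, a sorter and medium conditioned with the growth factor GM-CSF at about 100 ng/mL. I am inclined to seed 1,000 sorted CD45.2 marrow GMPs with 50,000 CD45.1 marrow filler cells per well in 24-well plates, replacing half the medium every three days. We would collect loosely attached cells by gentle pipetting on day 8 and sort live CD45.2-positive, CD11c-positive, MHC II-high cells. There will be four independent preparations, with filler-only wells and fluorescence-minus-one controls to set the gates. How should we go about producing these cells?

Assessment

Your sorted GMPs will share each well with fifty times as many filler cells, so competition is the first thing to consider. However, 51,000 cells is a light starting load for a 24-well plate, 100 ng/mL GM-CSF is well above saturation, and you replenish it regularly. Early starvation is unlikely. Filler descendants will also come along at harvest, but CD45.2 staining and your filler-only wells should exclude them well.

Gentle pipetting leaves firmly attached cells behind, which sounds like lost yield. In GM-CSF cultures, though, those are mostly macrophages, while MHC II-high dendritic cells tend to float or sit in loose clusters. Scraping would mainly add cells that you would then sort away. Feeding should lose few floating cells either, since they settle below the medium you remove.

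The larger loss could be cells that have not yet become dendritic cells on day 8. That date suits whole marrow, which contains monocytes and committed dendritic precursors that are already close to the finish. GMPs start further back. Much of their early output is neutrophils, while the remainder must expand, pass through monocyte-like stages and then raise MHC II. Your gate would discard those intermediates along with everything they might have produced. Each further net doubling would double the eventual yield, so harvesting even several days early could cost you severalfold. The wells could still look ready, because the fillers will make dendritic clusters on the usual schedule.

I would keep the culture and sorting scheme, but choose the harvest day from one small time course before committing the four preparations. Harvest replicate wells on days 8, 12, 16, 20 and 24, using counting beads to obtain absolute numbers of live CD45.2-positive, CD11c-positive, MHC II-high cells per starting GMP. Then collect all four preparations at the peak. I think day 8 is more likely than not to be too early, with the best yield in the second or third week, although I am unsure exactly when.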